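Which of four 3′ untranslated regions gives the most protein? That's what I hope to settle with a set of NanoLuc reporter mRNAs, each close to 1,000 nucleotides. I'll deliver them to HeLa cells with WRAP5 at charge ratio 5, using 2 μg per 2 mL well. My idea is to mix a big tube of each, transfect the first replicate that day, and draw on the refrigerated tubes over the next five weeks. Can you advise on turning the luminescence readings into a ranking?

Change the delivery schedule before you collect anything to rank. Freshly mixed particles at 2 μg damage HeLa membranes, releasing about 20% or more of the cells' lactate dehydrogenase (LDH). After 30 days mixed at 4 °C, they cause very little release and still express. Your first replicate would therefore come from injured cells and your last from largely intact ones. Averaging them would blend different cell conditions into your estimate of each region's effect.

Use 1 μg, mixed anew for each replicate, which is nontoxic.

1. Keep the mRNAs at −80 °C and the peptide at 4 °C, apart.
2. A day before each run, seed 220,000 cells per well in a six-well plate.
3. Measure out 3 nmol (6.3 μg) of WRAP5 per microgram of mRNA. Make equal volumes of each in 5% glucose, and pipette the mRNA into the peptide for a final 5 μg/mL. Let this stand for 30 minutes.
4. Deliver 200 μL into 1,600 μL of serum-free DMEM on the cells, with all four constructs on each plate.
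5. Hold back serum for four hours so that it doesn't reduce expression, then add 200 μL of fetal bovine serum.
6. Read luminescence 20 hours later. Divide each construct's signal by that of one reference construct on the same plate, and rank those ratios across independent runs.

If the signal is too weak, you can try 2 μg particles, mixed at 10 μg/mL and stored for 30 days, though they may offer no gain over the smaller dose. Compare them with fresh 2 and 1 μg from the same stocks on one plate, reading expression and LDH. Toxicity is 100 × (treated − untreated) ÷ (lysed − untreated), with 0.1% Triton for lysis and a cutoff of 20%. Skip aging if fresh 2 μg is nontoxic. Otherwise, accept it only if two batches are nontoxic and outexpress fresh 1 μg, and then age every construct equally. Short of that, build your ranking on fresh 1 μg.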